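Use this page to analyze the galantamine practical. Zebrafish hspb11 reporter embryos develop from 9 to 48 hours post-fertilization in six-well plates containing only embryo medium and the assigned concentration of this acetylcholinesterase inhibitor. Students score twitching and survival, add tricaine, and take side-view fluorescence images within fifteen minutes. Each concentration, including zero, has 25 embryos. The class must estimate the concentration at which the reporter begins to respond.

1. Accept the images for ordinary analysis. Tricaine hides induction when it is present during the stimulus, whether that is a drug or an hour of mild heat, because the reporter appears to depend on muscle hyperactivity. These embryos could move throughout exposure and were anesthetized only for pictures, so no correction or extra group is needed.
2. Outline the same trunk area in each image. Muscle and notochord may be measured together because they respond similarly.
3. Divide the mean fluorescence at each concentration by the mean at zero. This expresses every response relative to embryos that were handled identically.
4. Plot those ratios against concentration, allowing the fitted curve to turn downward. Responses can be bell-shaped, and forcing a plateau could distort the estimate.
5. Read off where the rising curve first reaches 1.5-fold, provided that this lies beyond the scatter of the controls. A threshold within that scatter would count noise as a response.
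6. Report this concentration beside the survival scores, so that readers can see whether the reporter responds below lethal exposure.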